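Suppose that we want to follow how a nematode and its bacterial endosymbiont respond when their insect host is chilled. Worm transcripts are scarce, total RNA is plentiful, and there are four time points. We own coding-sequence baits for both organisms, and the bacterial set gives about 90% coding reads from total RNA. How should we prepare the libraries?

Only one of the two targets has a known yield. A purification that rejects abundant unwanted material for one target need not do so for a second, since both the probes and the contaminants change.

The untested target here is the worm, whose capture can carry heavy multimapping rRNA, for reasons not established. Weakly expressed cold-response genes would then go unseen. Baits alone may leave only 20-30% of its mapped reads countable, nearer 20% when it is scarce, whereas poly(A) selection beforehand gives about 50%.

We therefore divide the RNA, using poly(A)-selected libraries for worm capture and total RNA libraries for bacterial capture. Because not every laboratory sees the problem, we first sequence the lowest-burden sample, map it to all three organisms with multimappers retained, check its rRNA share, and set depth from its measured coding yield.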